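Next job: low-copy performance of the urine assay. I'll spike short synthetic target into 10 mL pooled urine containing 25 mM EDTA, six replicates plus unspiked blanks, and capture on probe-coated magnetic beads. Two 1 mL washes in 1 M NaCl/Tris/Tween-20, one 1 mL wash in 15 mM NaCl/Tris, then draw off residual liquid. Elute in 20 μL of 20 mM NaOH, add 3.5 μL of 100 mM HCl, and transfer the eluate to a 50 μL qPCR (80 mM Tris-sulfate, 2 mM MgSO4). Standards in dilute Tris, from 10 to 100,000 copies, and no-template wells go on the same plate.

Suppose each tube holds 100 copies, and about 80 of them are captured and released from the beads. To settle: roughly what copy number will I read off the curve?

Our eluate is 23.5 μL of a 50 μL reaction, while the standards arrive in clean Tris, so we should ask whether anything travelling with the target slows amplification. A delay of one cycle would turn 80 copies into about 40.

Let's take urine carryover first. Suppose, roughly, that 20 μL stays with the beads at each step. Each 1 mL wash dilutes it about fiftyfold, so three give around a hundred-thousandfold. That takes 25 mM EDTA below 1 μM, against 2 mM magnesium, and urea and other soluble inhibitors fall similarly. Some material could stick to the beads, but probe capture followed by salt and detergent washes gives inhibitors little opportunity to concentrate. The last wash also removes the 1 M NaCl, so even 2 μL left behind adds only around 1 mM salt to the PCR.

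Next we check the neutralization, which looks incomplete. We have 400 nmol of NaOH and add 350 nmol of HCl, leaving 50 nmol of base. That is 1 mM in the final reaction, against 80 mM Tris, so the pH moves by roughly a tenth of a unit or less. Neutralization also contributes 7 mM NaCl, well short of the several tens of millimolar at which we would expect trouble. Brief exposure to this dilute alkali separates the target from its probe without meaningfully damaging it.

Neither effect should shift the samples appreciably from the standards, and since we transfer the whole eluate, there is no aliquot factor. We should read about 80 copies per reaction, comfortably within the curve, corresponding to about 80% recovery or 8 recovered copies per mL of urine. Counting noise and ordinary Cq scatter might spread individual wells over roughly 60 to 105 copies, with the six averaging near 80 and the blanks staying negative.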